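A marker earns the word "specific" against a limited range of cells, and may select others when age, tissue or condition changes. Astrocyte purification illustrates this. In juvenile mouse forebrain, the antibody ACSA-2 can yield a preparation in which roughly a third of the cells belong to the myelin-forming lineage, probably because some display its target. Staining for a second marker reveals them.

The following case applies this to tissue sections.

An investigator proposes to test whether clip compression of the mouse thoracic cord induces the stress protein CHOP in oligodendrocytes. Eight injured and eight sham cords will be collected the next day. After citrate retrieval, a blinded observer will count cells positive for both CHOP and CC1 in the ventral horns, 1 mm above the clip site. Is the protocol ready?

Once again a lone antibody assigns identity, in conditions that could widen its reach. The CC1-positive pool corresponds to the purified preparation, and CHOP to anything measured in it. Neurons in that pool could create an apparent oligodendrocyte response.

The protocol needs a pilot. After the related injury of contusion, grey matter neurons near the lesion can stain for CC1 by 24 hours, although sham grey matter and injured white matter remain reliable. Compression may do likewise, but this is unconfirmed. The investigator should compare CC1 overlap with neuronal NeuN in compressed and sham ventral horns, noting any large cells with pale nuclei. CHOP induction should be assigned to oligodendrocytes only if it persists among CC1-positive cells that also contain the lineage marker SOX10.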